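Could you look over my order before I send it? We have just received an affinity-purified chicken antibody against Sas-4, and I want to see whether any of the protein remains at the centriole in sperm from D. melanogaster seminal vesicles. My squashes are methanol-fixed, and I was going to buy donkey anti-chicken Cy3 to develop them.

Drop the donkey reagent. It is mammalian IgG, and such secondaries usually light up the centriolar region of mature fly sperm unaided. Buy an anti-IgY VHH nanobody, or label your primary directly: react 2 mg/mL carrier-free IgY in 0.1 M bicarbonate, pH 8.3, with tenfold molar excess NHS-ester dye for an hour, then desalt. Neither route is well proven, so check that the nanobody alone, or nonimmune IgY at matching concentration and dye load, leaves the nuclear base dark. Do that on mature sperm, because younger cells can hide the problem.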